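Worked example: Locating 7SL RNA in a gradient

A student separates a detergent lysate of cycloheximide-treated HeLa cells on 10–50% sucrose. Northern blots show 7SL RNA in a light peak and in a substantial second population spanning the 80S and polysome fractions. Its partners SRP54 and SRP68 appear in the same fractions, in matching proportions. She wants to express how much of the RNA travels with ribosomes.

An ordinary native gradient misleads when a complex comes apart during lysis or the spin. The warning is an RNA stranded near the top, separated from proteins it normally binds. Preserving such a complex can require strong formaldehyde fixation followed by sonication.

Here, the RNA and its partners track one another throughout, including in the ribosomal fractions. The complex survives the gradient, so the student should analyze the data she has. Cross-linking would broaden her peaks and complicate extraction without a clear benefit.

She first identifies the subunit, monosome and polysome fractions from the absorbance trace and rRNAs. She then subtracts background from each unsaturated northern band and corrects for any differences in the proportion of each fraction loaded. Summing the signal from 40S downward and dividing by the signal in all fractions gives the share in the ribosomal region.

She repeats the measurement with independent cultures and reports the mean and spread. As with any gradient, the result describes comigration under the stated buffer conditions.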